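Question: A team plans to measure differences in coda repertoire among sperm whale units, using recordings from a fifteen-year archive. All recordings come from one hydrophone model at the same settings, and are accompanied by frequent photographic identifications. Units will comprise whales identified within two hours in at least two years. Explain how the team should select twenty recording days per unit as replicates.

Model answer: Equipment differences are an unlikely source of trouble, because the hydrophone and settings are constant.

Replicates must, however, represent the same thing, and here that thing is defined by links gathered over many years and never withdrawn. Such a definition erases history: sets that were once separate receive the same label as sets that were always together.

If two units gradually merged, their early recordings would be treated as repeats of one repertoire. Should their codas differ, variation within the supposed unit would be inflated, and the team could wrongly conclude that units lack distinctive repertoires. A search for single bridging links would miss this, since merging whales form numerous links.

The team should therefore examine association annually before fixing the list. For each well-observed year, it should calculate daily half-weight indices within provisional units, look for modularity above about 0.3, and count days that subsets spent together and apart. A sustained rise to near-constant company calls for keeping the original units and dating their merger. Fluctuation calls for one unit with labelled modules. The twenty days should then be drawn for each original unit from days it was recorded alone, with joint recordings analysed separately.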